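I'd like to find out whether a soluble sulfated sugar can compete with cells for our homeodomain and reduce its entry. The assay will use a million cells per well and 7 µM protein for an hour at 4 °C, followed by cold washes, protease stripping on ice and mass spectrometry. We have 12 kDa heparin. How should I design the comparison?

A competitor carrying repeated binding sites can bundle a more plentiful partner into particles, and so feed cells what it was meant to withhold. At 37 °C, low doses of long heparin can raise homeodomain uptake severalfold, which makes a single dose hard to interpret.

That gain probably depends on endocytosis, however, and your incubation at 4 °C shuts endocytosis down. What remains is direct translocation, which appears to need membrane-anchored heparan sulfate and which soluble heparin inhibits.

Use the standard comparison. Premix protein with heparin at 100 µg/mL, run protein alone alongside at the same temperature, and read a decrease as competition.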